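It is easy to read agreement between groups of raters as proof that women prefer slimmer male faces. They do choose slimmer settings in frontal photographs, but the preference vanishes with 3D models seen from two angles. The reason has not been identified.

Similarly, a transcriptome assembly can lead under RSEM-EVAL, a score that tends to reward completeness, and trail under TransRate, which favours correctness and low redundancy. These cases have no common mechanism. What they share is a conclusion that looks secure until someone changes the means of assessment.

Try the following exercise.

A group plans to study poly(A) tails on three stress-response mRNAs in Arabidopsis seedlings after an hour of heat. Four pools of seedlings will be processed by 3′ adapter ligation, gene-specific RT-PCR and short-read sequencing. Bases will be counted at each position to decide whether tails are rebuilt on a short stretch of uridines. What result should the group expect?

The solution starts from the fact that all four replicates are viewed through the same procedure. Their spread leaves out any error that the procedure imposes on them all. The pools correspond to the rater groups, and the library method to the photograph or the chosen score. Close agreement would therefore be unsurprising, even for a misleading profile.

The likely direction comes from limited experience with maternal mRNAs. There, ligation-PCR amplicons can show about as much uridine as adenosine at the tail's start, while other methods show little enrichment. The cause is unknown, so in seedlings this is only a suspicion, but such an excess would falsely support the rebuilding hypothesis.

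The group needs independently prepared libraries, because no analysis of the amplicons alone can exclude method bias. It should run ribodepleted RNA-seq on the same heated pools, collect a few dozen junction reads per transcript, and compare non-A frequency and position. Real junction uridine should appear in both preparations. Only then should the group search individual reads for uridines followed by adenosines and propose rebuilding.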